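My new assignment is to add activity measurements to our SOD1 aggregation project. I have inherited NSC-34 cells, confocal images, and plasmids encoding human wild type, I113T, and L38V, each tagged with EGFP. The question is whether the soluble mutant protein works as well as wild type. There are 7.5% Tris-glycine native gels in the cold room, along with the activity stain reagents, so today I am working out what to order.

Ordinarily I would reuse the imaging plasmids and divide clearing by green fluorescence, but these gels leave SOD1-EGFP too close to endogenous mouse SOD1. I would be counting host activity and could miss a real defect.

I will order tdTomato versions, plus inactive G85R, and divide background-subtracted fusion clearing by red fluorescence, relative to wild type. Their better separation is only qualitatively established, so my G85R and untransfected lanes must first show no clearing at the fusion positions. My green plasmids can stay in use for confocal work and denaturing blots.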